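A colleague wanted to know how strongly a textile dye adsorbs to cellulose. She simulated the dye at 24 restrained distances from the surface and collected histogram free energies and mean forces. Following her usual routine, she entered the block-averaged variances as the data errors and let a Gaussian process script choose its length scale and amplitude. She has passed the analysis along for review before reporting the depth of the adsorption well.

Refit with two free noise variances, one shared by the histogram values and one by the mean forces. Put them on the covariance diagonal in place of the block variances, keep window offsets marginalized, and sample them jointly with both kernel parameters under a leave-one-out score with wide log-normal priors.

Even accurate block variances leave no allowance for an imperfect kernel. The script may compensate with a tiny length scale that corrupts the well. Fixed noise can suffice when the kernel fits well, so compare both fits' length scales with the window spacing.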